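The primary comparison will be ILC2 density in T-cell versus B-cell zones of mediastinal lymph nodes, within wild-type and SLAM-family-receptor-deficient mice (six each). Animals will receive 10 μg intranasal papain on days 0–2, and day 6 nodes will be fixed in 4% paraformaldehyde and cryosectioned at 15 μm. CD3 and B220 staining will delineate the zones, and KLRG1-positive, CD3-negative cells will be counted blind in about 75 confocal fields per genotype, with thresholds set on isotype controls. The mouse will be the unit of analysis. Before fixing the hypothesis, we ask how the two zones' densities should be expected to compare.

KLRG1-positive, CD3-negative cells include some mature natural killer cells, which isotype thresholds will not remove. These lie mainly outside follicles, so they will add to the T-zone count. To give the wrong direction, however, they would have to conceal ILC2s that were really as dense or denser inside follicles. That is unlikely, because ILC2s also occupy mainly interfollicular regions and the T-zone margin, and three days of papain should expand them in the draining node. Natural killer cells may therefore affect the size of the ratio, which we will report as that of KLRG1-positive, CD3-negative cells, but should not change the ranking.

Our hypothesis is a higher density in T-cell zones than in B-cell zones in both genotypes. SLAM-family receptor loss may alter numbers, but gives no clear reason to expect entry into follicles. We will assign interfollicular areas to the T zone beforehand, divide each mouse's pooled counts by zone area, and compare the six pairs within each genotype. A consistent T-zone excess will support the hypothesis.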